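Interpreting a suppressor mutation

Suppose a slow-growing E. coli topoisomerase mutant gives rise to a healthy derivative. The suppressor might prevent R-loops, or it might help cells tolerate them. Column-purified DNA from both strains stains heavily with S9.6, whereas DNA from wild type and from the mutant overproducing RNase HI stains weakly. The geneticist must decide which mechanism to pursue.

Tolerance seems the natural choice, but it requires that the suppressor's stain represent hybrids. S9.6 also recognizes double-stranded RNA, which routine RNase A treatment can leave behind. This RNA can build up in R-loop-prone cells and decline with extra RNase HI, so even well-behaved control strains leave the stain unidentified.

Settle its identity before choosing a model:

1. Place duplicate 300 ng samples from all four strains in RNase III buffer.
2. Supply every tube with about 2 units of RNase III, and one of each pair with RNase H.
3. Hold at 37°C for three hours, then recover the DNA by phenol/chloroform extraction and ethanol precipitation.
4. Probe half of each sample on a common membrane.
5. Within each pair, subtract the two-enzyme reading, which should be close to blank, from its partner.

A difference that falls toward wild type favors prevention or removal of hybrids. One that remains elevated favors tolerance. Neither proves a mechanism, since the assay gives only approximate amounts of those hybrids that withstand extraction.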